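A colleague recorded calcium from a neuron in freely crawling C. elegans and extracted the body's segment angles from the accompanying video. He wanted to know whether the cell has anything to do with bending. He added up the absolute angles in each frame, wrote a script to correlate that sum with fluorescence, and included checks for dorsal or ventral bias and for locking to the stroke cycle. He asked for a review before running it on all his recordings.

This script could miss a real relationship. The sum contains both the crawling wave and turning, and one tends to shrink as the other grows. The extra checks offer little protection, because an amplitude change need not favor any side or phase.

He should split each posture first. Principal component analysis of pooled wild-type angles, covering travel and turns, supplies the two leading eigenworms, e₁ and e₂. For a frame's signed angles θ, undulation is u = (θ·e₁)e₁ + (θ·e₂)e₂ and turning is r = θ − u. Summing across segments gives the amplitudes U = Σ|uᵢ| and T = Σ|rᵢ|.

Using forward movement only, he should then average U, T and his original sum around calcium peaks, comparing windows of one to two seconds, even if overall correlations are negligible.

I would also ask him to verify travelling waves in u, inspect large T for tracking errors, and confirm effects across animals, against shifted traces and with a calcium-insensitive fluorophore. Neural evidence for this masking comes from one cell type, so both modes may prove flat.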